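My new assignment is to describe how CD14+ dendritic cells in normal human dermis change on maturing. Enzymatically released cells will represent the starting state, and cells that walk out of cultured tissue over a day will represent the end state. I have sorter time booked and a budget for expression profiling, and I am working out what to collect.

I need the same cell type at both ends. Removing autofluorescent cells still leaves CD14+CD1c− macrophages in a digest, yet essentially only the CD1c+ share of CD14+ cells walks out. With CD14 alone, I would mistake the missing macrophages for gene regulation.

I will therefore sort CD14+CD1c+ cells from each preparation, setting separate fluorescence-minus-one boundaries and keeping dim positives. Since results vary among labs, I will confirm that CD1c− cells persist in the cultured tissue and do not gain CD1c when cultured alone for 24 hours.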